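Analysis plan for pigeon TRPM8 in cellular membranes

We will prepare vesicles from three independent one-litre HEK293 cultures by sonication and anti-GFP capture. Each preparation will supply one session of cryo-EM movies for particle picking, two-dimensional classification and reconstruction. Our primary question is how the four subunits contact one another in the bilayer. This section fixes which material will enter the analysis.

The obvious choice would be to freeze the affinity eluate directly. For these vesicles, that gives poor signal-to-noise and risks a wasted session. We will therefore add size exclusion, which greatly improves contrast and distribution, though how it does so is undetermined.

Every eluate will be concentrated to 0.5 ml, centrifuged cold at 10,000g for 2 minutes and applied to a Superose 6 Increase 10/300. The void peak, expected at 8.5–9 ml, will be reconcentrated to roughly 30 µl and vitrified immediately. We will reconstruct only from grids made this way.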